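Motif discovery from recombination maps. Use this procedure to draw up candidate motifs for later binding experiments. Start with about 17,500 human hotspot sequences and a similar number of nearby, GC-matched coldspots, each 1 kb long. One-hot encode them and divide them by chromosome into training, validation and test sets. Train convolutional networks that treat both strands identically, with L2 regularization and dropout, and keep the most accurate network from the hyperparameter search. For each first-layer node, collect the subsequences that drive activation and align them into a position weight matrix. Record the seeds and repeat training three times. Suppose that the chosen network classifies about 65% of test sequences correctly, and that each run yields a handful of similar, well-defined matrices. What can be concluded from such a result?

Think about what PRDM9 encounters in a cell entering meiosis. It samples accessible DNA, lingers where its zinc fingers fit, and marks nearby nucleosomes, after which only some marked sites receive a break and fewer yield a crossover. It meets a double helix, so treating both strands identically is appropriate. Your network sees neither chromatin nor PRDM9 genotype, and good binding sequences also occur in coldspots. Modest accuracy is therefore expected, and with a few thousand test sequences, 65% is well above chance.

Could the network be reading something that merely accompanies recombination? Overall GC content would need to differ appreciably between classes, which your matching largely prevents. Repeats are more plausible, because families such as THE1 span chromosomes and some are enriched in hotspots. They could contribute a matrix representing flanking sequence, but they also carry real PRDM9 sites. That affects how you rank candidates without undermining the list, and checking enrichment outside repeats will help.

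You can conclude that local sequence carries information about hotspot status that generalizes to unseen chromosomes, and that the recurring matrices are reasonable candidates for binding experiments. I would expect some to resemble all or part of the PRDM9 motif CCNCCNTNNCCNC. Merge overlapping and reverse-complement matrices, prioritize those enriched in held-out hotspots, and test them in their native flanks against mutated versions. The result does not establish binding, causation or a complete catalogue, but it does the job you intended.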